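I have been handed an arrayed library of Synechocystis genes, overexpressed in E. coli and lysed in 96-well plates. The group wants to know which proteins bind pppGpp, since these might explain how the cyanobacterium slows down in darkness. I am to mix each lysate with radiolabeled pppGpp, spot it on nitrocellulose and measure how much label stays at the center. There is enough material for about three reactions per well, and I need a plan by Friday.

What else in these wells will hold the label? Every lysate contains E. coli GTP-binding proteins, some of which capture pppGpp. Overexpressed cyanobacterial GTPases may also widen each plate's spread, pushing a modest selective binder below the cutoff. If I save GTP competition for the hits, I will never retest that protein.

At a shared site, unlabeled GTP multiplies the probe's apparent Kd by 1 + [GTP]/Kd(GTP). That should quiet the background while sparing selective binders. It will also suppress real targets that bind both nucleotides, so I need the whole library screened both ways.

First I will pilot empty vector, a known selective binder and a GTPase, with and without 100 µM GTP. I want the background and GTPase signals to fall while the selective binder stays distinct. Otherwise I will titrate GTP.

Then I will commit two reactions per well to the two complete passes, leaving only the third for repeats. Each gets 10 µL lysate and 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without GTP. After 10 minutes at room temperature, I will spot about 2 µL.

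Fraction bound is (inner signal − inner area × outer-ring signal per area)/total signal. For each plate and condition separately, I will calculate Z = (fraction bound − plate mean)/plate standard deviation, leaving out added controls.

Anything above 2.5 in either pass goes forward. Hits that persist or appear with GTP are candidate selective binders, and those that vanish probably bind GTP too. I must look at raw fractions, since a narrower spread alone raises Z. Confirmation will take purified-protein binding curves and unlabeled competitors.

I should not promise extra targets, because evidence for the gain is thin. Comparing my two lists will show what it added here. Nor will surviving 100 µM GTP prove selectivity at millimolar cellular levels.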